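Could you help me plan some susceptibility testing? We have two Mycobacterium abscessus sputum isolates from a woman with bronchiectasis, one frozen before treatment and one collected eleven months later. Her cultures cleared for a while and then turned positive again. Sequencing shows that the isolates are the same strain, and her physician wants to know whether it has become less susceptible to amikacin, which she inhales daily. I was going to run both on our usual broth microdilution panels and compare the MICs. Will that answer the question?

Yes, run the pair by broth microdilution as you planned.

The time to distrust that comparison in M. abscessus is when the drug is durlobactam. Acquired resistance to it, especially through loss of the penicillin-binding protein PonA1, can raise the agar MIC more than sixteenfold while the broth MIC moves twofold at most, so such pairs need agar dilution. Your drug is amikacin, which acts on the ribosome. Broth is its reference method and readily detects the usual high-level acquired resistance. The durlobactam problem gives you no reason to change formats.

1. Subculture both isolates and check their purity. Test them in the same run, using one lot of panels.
2. Use cation-adjusted Mueller-Hinton broth with twofold amikacin dilutions covering about 1 to at least 64 mg/L. Include growth and sterility controls, along with a quality control strain such as Mycobacterium peregrinum ATCC 700686.
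3. Prepare an even suspension matching a 0.5 McFarland standard, letting clumps settle. Dilute it to give about 5 × 10^5 CFU/mL in the wells.
4. Seal the panels and incubate them at 30 °C in ambient air. Inspect them at three days, and continue to day five if the growth control is weak.
5. Confirm that the control strain is in range, then read the lowest concentration that prevents visible growth.
6. Divide the later MIC by the baseline MIC. A twofold difference is ordinary assay variation, whereas a rise of fourfold or more that repeats from fresh cultures indicates reduced susceptibility.
7. Report both MICs against the current breakpoints, noting that she takes the drug by inhalation. If the later MIC is very high, inspect your sequence data for changes in rrs, the 16S rRNA gene.

If the MICs agree, report that there is no evidence of acquired amikacin resistance in this isolate.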